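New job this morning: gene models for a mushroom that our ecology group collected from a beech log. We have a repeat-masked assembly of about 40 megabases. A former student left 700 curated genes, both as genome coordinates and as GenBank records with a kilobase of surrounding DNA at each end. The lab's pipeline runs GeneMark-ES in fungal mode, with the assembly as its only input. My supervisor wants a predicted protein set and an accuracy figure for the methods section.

I should run the pipeline unchanged and use the curated genes to check its output.

I did stop over that kilobase of surrounding DNA. It would need attention if I were fitting SNAP or GlimmerHMM to the student's records, because those programs learn their background from the sequence around the training genes. A poor length can cost SNAP several points of exon accuracy or more while hardly touching GlimmerHMM, so each would need its own comparison of lengths.

Here, though, the only input is the assembly. GeneMark-ES trains itself, estimating its coding and noncoding models from the genome. It never reads the GenBank records, so trimming or extending them cannot alter a prediction.

That leaves a short list of things to do.

1. I will confirm that the curated coordinates belong to this assembly version and that each gene has an intact reading frame.
2. I will run GeneMark-ES in fungal mode on the whole masked assembly, recording the version and options.
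3. I will compare predictions with the curated models only from start codon to stop codon. The student covered a small part of the genome, so I cannot call a prediction wrong for lying elsewhere.
4. I will mark an exon correct when both of its boundaries agree. Dividing the correct count by the number of curated exons gives sensitivity, and dividing by the number predicted in those intervals gives specificity.
5. I will also count entirely correct genes, because good exon scores do not guarantee good full-length proteins.
6. I will translate the predictions and hand over the proteins with both levels of accuracy.

Since none of the 700 genes is used to fit the model or choose a setting, all of them can serve in the evaluation. I can start the run today.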